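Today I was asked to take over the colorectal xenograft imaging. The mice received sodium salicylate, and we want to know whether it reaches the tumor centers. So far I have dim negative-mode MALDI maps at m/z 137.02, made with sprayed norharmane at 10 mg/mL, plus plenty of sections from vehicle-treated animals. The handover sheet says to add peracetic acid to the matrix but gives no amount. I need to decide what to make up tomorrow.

The routine move would be to try 1, 4, 16 and 64 mM, or some similar ladder, expecting trouble only near the matrix's own molarity of about 60 mM. But harm starts far earlier, and catching the benefit would be luck. Around 5 mM helps, whereas 1 mM barely matters and 10 mM loses to plain norharmane.

So I will mix 2, 3.5, 5 and 7 mM, plus a control with none. Each goes over three vehicle-tumor sections carrying equal dried drops of 1 mM salicylate. My score is the average drop intensity divided by the control's.

I also want polarized light pictures of the coating on each tumor, because the response follows how small and regular the crystals are. Coarse patches would suggest I have overdone it. I want fine coverage and an improvement bigger than my scatter, and between equals I will use less oxidant.

The peak has not been mapped closely, so 5 mM is only my starting guess. Afterward I will check blanks, smearing and the 93.03 fragment.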